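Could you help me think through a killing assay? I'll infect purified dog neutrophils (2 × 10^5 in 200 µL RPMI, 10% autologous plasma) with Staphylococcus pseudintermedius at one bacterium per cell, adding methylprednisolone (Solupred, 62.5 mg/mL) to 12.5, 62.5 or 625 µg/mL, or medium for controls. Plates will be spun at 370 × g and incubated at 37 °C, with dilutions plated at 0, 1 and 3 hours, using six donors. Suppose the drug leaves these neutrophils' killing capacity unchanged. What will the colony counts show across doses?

The counts should be essentially the same in controls and at all three doses at each time point, with no consistent dose trend. Wells will start near 2 × 10^5 CFU, or 10^6 CFU/mL, and follow the same course, probably falling as the neutrophils kill. Any regrowth of survivors by three hours should also be shared.

Colony counts reflect bacterial growth as well as killing, so a direct effect of the formulation on the bacteria could mimic a change in neutrophil function. That is unlikely here. Methylprednisolone has little antibacterial activity at these concentrations, and even your top dose is a 1:100 dilution of the stock, with the others at 1:1,000 and 1:5,000. Any ordinary buffer or preservative would be too dilute to affect staphylococcal growth appreciably over three hours, and the medium remains 99% unchanged.

Plasma opsonization and spin-assisted contact are the same across doses. Dogs may differ noticeably in overall killing, so compare each dose with that donor's own control. Those ratios should scatter around one.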